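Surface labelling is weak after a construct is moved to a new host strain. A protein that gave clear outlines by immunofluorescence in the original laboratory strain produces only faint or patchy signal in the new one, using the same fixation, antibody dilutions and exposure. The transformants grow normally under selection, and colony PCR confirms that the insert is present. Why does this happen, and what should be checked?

The likeliest explanations are that the new host makes less of the protein or that its surface hides the protein from antibody. Growth under selection and colony PCR show only that the DNA is there. Assuming these are E. coli or similar bacteria, start by comparing genotypes. A T7 construct needs a host supplying T7 polymerase, extra LacI can reduce expression, and a strain that consumes arabinose may need more of that inducer.

The quickest experiment is to induce fresh transformants of both strains together, with empty-vector controls, and split each culture between a blot, live-cell staining and proteinase K treatment of intact cells. Load equal cell numbers, and use a periplasmic protein to confirm that the protease stayed outside.

If the band is weak, titrate the inducer and sample at several times. A mixture of bright and dark cells suggests uneven induction or plasmid loss, which plating with and without antibiotic will distinguish. Smaller fragments, or protein released into the medium, point instead to proteolysis. OmpT is a common culprit when moving from BL21, which lacks it, to K-12, and an ompT mutant is the simplest fix.

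If full-length protein is abundant, consider masking, particularly in a natural or clinical isolate. K-12 and B laboratory strains lack O antigen, whereas long O chains or a capsule can block antibodies. Protease sensitivity despite poor staining supports this explanation. A rough or capsule-deficient derivative provides a direct test, and a longer stalk may help if the host must stay.

Protease-resistant protein, especially with a precursor band or polar inclusion bodies, suggests poor export. Reduce induction and grow at 20 to 25°C. If live cells stain well and only fixed cells fail, label first and fix afterwards.

Check the first repeat by flow cytometry if available, because it readily separates uniformly dim cells from a small positive population.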